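How much can a consistent result tell you about a choice you never varied? Rabbits immunised together may give a tidy estimate of how potently their antibodies inhibit a parasite. Another cohort given the identical vaccine can differ severalfold, for reasons nobody has established, even when all samples are assayed together.

In retinal imaging, fluorescence decay times come out longer when photons are summed over whole cells than over a few pixels, perhaps because sparse data lose the late arrivals. Both analyses pass their fit checks. In each field, staying with one cohort or method conceals part of the uncertainty.

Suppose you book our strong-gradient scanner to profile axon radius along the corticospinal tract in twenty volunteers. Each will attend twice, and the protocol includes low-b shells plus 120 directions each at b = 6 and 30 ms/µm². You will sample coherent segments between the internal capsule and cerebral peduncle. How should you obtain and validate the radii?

Your second visit changes the day but preserves the model, so it cannot expose signal that the model omits. One radius estimator is like one rabbit cohort. As with the retina, though, the alternative needs only reanalysis. Without it, you could publish a stable profile that overstates axon size.

Spherical-mean (SM) and spherical-variance (SV) radii must coincide for a single axonal compartment, yet both can repeat well and sit systematically apart. SV removes somas, but realistic glial processes raise both radii in simulations, generally SM more. Their role in living tissue is unproven.

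We recommend fitting spherical harmonics through order six with a Rician likelihood, taking SM from order zero and SV from order two. Average within segments to a signal-to-noise ratio around 100, and simulate your noise, which can mimic disagreement. Estimate parallel diffusivity from shells at b ≤ 6, then test paired radius differences. If no plausible diffusivities remove the offset, report both as effective MR radii.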